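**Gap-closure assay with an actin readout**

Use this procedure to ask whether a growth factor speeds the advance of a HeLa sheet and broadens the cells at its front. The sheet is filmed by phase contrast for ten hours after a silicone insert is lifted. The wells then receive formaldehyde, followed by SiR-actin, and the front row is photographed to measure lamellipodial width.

SiR-actin causes blebs and aggregates and slows migration when HeLa cells are alive in it. Here it arrives after fixation, so it cannot affect movement or shape.

1. Film in ordinary medium with or without growth factor, because phase contrast needs no label.
2. Fix for fifteen minutes and rinse, to preserve the final outlines.
3. Stain with SiR-actin as usual, because it labels fixed cells without accumulations.
4. Excite near 652 nm to see the actin, and report lamellipodial widths alongside the closure rates from the film.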